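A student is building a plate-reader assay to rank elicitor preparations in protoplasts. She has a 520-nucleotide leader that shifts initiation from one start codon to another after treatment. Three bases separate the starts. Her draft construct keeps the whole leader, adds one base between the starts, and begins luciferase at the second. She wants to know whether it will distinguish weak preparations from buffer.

**1. What should she expect in the buffer wells?**

She should expect light, which could obscure weak responses. The extra base puts ribosomes that use the first start out of frame, but those that scan past it still make luciferase.

**2. How should she change the construct?**

She should both strengthen the first start and lengthen the gap, since either alone can leave resting expression. That means an adenine-rich Kozak context with a purine at −3, plus about 15 nucleotides of spacer. The gap becomes 3 + 1 + 15 = 19, which is not divisible by three. The junction must contain no extra start, and no stop in the first start's frame before luciferase.

**3. Will those changes destroy induction?**

They need not. Elicited bypass can survive both a stronger first start and the loss of native downstream coding sequence. Support is limited to one leader, so she should compare the combination with frameshift-only, context-only and spacer-only versions, with and without elicitor. In-frame counterparts serve as positive controls. Luciferase should rise while its mRNA stays level.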